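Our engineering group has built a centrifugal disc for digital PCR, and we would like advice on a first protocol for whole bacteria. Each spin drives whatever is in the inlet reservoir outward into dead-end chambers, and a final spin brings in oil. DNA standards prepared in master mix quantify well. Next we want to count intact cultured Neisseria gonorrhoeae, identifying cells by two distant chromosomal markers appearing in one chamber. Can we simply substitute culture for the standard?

**Best answer:** Give the bacteria a spin of their own first. Gonococci can break open in PCR reagents, whatever force fills the chambers. If that happens in your reservoir, fragments travel to different chambers and you can undercount cells. Spiking the culture in just before spinning shortens the contact without removing it.

1. Dilute in fresh, PCR-compatible medium such as Graver-Wade. Spin in enough to fill about a fifth of each chamber, aiming for 0.1 cells per chamber.
2. Spin in cell-free PCR mix, made strong enough to end up near 1x.
3. Spin in oil immediately, heat at 95°C for 10 minutes and cycle.

Any rupture caused by the mix now leaves both markers in the same chamber. Mean cell occupancy is ln[q0/(qA × qB)], using the fractions of chambers lacking both markers, marker A and marker B, respectively.

Beforehand, confirm that your disc allows partial filling and that later spins do not flush cells out. The size of the benefit over rapid premixing is unproven, so compare both against plate counts.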